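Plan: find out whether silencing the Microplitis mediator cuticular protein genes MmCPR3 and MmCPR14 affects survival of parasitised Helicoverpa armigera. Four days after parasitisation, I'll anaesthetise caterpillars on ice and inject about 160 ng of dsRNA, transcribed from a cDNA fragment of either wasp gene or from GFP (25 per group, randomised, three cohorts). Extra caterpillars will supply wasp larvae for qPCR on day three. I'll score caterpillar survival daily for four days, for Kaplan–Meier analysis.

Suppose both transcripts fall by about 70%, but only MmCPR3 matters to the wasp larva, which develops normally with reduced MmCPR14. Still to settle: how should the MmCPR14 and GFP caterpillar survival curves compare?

Long dsRNA is cut into roughly 21-nucleotide guides, which direct cleavage of closely complementary transcripts. Injection into the haemolymph exposes both caterpillar and wasp, but the intended targets are wasp transcripts, so an on-target change in host survival has to come through a change in the parasitoid.

Could the MmCPR14 dsRNA also silence the caterpillar's own cuticular genes and kill it directly? That would require near-perfect matches of about 20 bases, in enough guides to suppress a gene needed within these four days. CPR proteins share a chitin-binding motif, but wasps and moths diverged roughly 300 million years ago or more, and synonymous changes usually break up nucleotide identity even where amino acids are conserved. Caterpillars also degrade dsRNA quickly and often need microgram doses against perfectly matched targets. Host killing by 160 ng of a wasp sequence is therefore very unlikely.

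The MmCPR14 and GFP curves should essentially overlap. Both groups carry normally developing wasps and receive the same chilling, wound and dsRNA dose, and a 70% transcript reduction that leaves the larva unaffected gives the host no reason to fare differently. Deaths from injection or advancing parasitism should occur at similar times in both.

With 75 caterpillars per treatment, compare the curves by a log-rank test stratified by cohort. Expect a hazard ratio near 1, with only sampling scatter between them.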